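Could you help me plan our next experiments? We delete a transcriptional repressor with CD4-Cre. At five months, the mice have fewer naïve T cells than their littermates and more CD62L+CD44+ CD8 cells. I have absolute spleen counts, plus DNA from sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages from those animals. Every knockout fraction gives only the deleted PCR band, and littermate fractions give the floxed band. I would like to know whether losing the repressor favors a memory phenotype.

Most people would start by phenotyping the expanded cells and testing how mutant naïve cells behave, and that is the right plan here. Naïve loss with a CD44-high gain can mislead when rare cells that escaped Cre have refilled the compartment. However, you have genotyped the relevant subsets of both lineages at the age in question, and they are deleted. You can study them as mutants.

1. Stain for CD122, CD49d and Eomes to see whether the CD8 population resembles virtual memory cells.
2. Count subsets in the thymus and spleen of younger mice, asking whether the gain comes before the naïve loss.
3. Give BrdU for 14 days and chase for 60 days to help separate reduced production from poor persistence.
4. Transfer dye-labeled naïve mutant or control cells into Rag-deficient hosts. Check homing at day 2, then division and CD44 at days 4 to 7.

For now, report an accumulation of mutant memory-phenotype cells. Altered differentiation and homeostatic expansion of mutants in a depleted compartment both remain plausible.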